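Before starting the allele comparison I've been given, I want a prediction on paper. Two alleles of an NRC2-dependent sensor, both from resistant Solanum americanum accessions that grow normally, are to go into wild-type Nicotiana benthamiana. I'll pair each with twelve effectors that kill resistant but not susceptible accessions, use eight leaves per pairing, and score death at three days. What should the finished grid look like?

My instinct is to copy the pattern from the donor plants. But I'm moving only one member of a working team, and letting the new host provide substitutes for the rest. Good behaviour with the original partners doesn't establish good behaviour with their relatives, which might respond to the transferred protein even when it has detected nothing.

Those healthy accessions tell me that the alleles are tolerated alongside S. americanum's NRC helpers. They say nothing about N. benthamiana's. That leaves two plausible grids: selective death if the pairing is sound, or a solid row of twelve for any allele that activates the resident helpers on its own. Because these effectors are already promising, I could easily mistake that row for broad recognition. The precedent is narrow, so I can't put odds on it, but I know that a weaker promoter isn't a dependable cure.

I'll therefore begin with each allele alone, in wild type and in nrc2/3/4 knockouts. Death in the former only will mean swapping out the helpers. I'll test donor NRC2 in the knockout, requiring green tissue with and without the allele, and death with an established sensor and effector. I won't substitute donor NRC3 on trust, because it too can fire without an effector. Once a helper passes, I'll run the grid in knockout leaves with allele, helper and effector together, adding a thirteenth column without effector that must stay green.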